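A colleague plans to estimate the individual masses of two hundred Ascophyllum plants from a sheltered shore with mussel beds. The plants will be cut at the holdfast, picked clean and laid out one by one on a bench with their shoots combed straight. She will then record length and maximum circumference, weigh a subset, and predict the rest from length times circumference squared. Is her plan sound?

These readings come from wrapping a tape around gathered shoots, so they include whatever lies among them. On attached, fouled plants, field experience suggests that mussels add girth and that separating shoots risks breakage, which is why permanent plots may call for a basal measurement. Her plants will be harvested, cleaned and straightened before the tape touches them. For such material, length × maximum circumference² is the better predictor, with about half the log-scale scatter of the basal version. She should go ahead as planned.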